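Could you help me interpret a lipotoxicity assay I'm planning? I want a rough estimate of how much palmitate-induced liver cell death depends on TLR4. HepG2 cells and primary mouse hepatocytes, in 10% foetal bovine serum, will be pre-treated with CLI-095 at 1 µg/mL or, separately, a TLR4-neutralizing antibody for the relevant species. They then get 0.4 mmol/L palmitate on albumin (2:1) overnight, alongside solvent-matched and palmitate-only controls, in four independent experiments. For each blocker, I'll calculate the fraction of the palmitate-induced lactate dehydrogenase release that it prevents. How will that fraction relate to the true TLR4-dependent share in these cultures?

Lactate dehydrogenase release reports membrane rupture, whatever its cause. Serum contributes enzyme activity too, but subtracting the solvent control removes that background. If TLR4 played no part, palmitate would still kill through metabolic and endoplasmic reticulum stress, and both blockers should prevent almost none of the release.

Non-specific protection could mimic TLR4 dependence, but it would have to remove a sizeable part of the palmitate response to spoil a rough estimate. CLI-095 at about 2.8 µmol/L is a conventional, fairly selective dose, and an azide-free antibody adds negligible protein beside the serum and albumin. The two act differently, so matching artefacts are unlikely.

Incomplete blockade could instead hide dependence. Albumin may bind some CLI-095, but the dose is far above its nanomolar potency and it binds TLR4 covalently. Antibody neutralisation is more often partial, so it may give the lower figure.

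The fraction prevented should therefore approximate the TLR4-dependent share of overnight death in each culture, perhaps slightly underestimating it, particularly with the antibody. Agreement between blockers would strengthen the estimate, and a small value, especially in weakly TLR4-responsive HepG2 cells, would be credible. It would not show that palmitate binds TLR4 directly.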